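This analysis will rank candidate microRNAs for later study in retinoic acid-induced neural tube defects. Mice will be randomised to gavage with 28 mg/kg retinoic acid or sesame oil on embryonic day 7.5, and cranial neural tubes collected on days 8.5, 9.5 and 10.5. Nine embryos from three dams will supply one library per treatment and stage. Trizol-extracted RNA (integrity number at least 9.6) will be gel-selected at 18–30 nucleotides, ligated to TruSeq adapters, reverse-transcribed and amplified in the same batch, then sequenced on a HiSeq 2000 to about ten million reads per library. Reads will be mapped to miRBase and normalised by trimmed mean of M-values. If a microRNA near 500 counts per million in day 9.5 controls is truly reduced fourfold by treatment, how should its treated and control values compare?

I'll follow this microRNA from the tissue, where treated embryos have a quarter as much. Some is lost during Trizol extraction and precipitation, and some stays in the gel. Ligation may leave much of it behind, depending on its sequence and structure, and reverse transcription and amplification add further preferences. But it is the same sequence in both samples, processed in one batch, so those losses should largely cancel in the ratio. Erasing the change would require fourfold better recovery in the treated library, which seems unlikely with uniformly intact RNA.

Next I wonder about noise at counting and normalisation. At ten million reads, 500 counts per million means up to roughly 5,000 reads, against 1,250 after treatment. Sampling error on that ratio is roughly 3%, or under 5% if only half the reads map. Normalisation could hide a wholesale fall in microRNAs, but nothing here suggests one. Single pooled libraries leave biological variance unmeasured, which matters more for closely ranked candidates than for seeing a change this large.

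I expect the treated day 9.5 value to be roughly 125 counts per million against 500 in controls, a log2 fold change near −2, which is suitable for ranking it for follow-up.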